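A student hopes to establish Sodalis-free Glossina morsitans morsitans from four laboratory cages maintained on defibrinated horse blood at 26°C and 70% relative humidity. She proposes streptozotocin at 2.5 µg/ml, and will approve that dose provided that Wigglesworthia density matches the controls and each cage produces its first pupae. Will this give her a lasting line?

**1. Why could her criteria mislead her?**

Both can be met by females that are becoming sterile. From 2.5 to 20 µg/ml, ovaries atrophy and mothers deposit once at most, although Wigglesworthia density remains normal.

**2. Which measurement would expose the problem?**

She should compare larvae per surviving female with untreated controls through the second cycle or longer, when the halt becomes visible.

**3. What should she feed?**

Continuous low dosing preserves fecundity and produces fertile young without Sodalis, so she should put 0.5 µg/ml in every blood meal.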